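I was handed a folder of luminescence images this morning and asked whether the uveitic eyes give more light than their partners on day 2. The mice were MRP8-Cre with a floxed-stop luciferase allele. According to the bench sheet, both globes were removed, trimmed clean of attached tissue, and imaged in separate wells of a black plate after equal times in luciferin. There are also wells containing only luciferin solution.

Does the driver worry me? It would in a living mouse, where MRP8-Cre can miss an inflamed eye, perhaps because the surrounding skin emits light. For that job I would want LysM-Cre and a fur reference at every session. But these globes were trimmed and imaged alone, so no surrounding tissue is there to hide them.

The ordinary analysis will do. I'll draw identical regions, subtract the luciferin-only wells, and compare the eyes as pairs within each mouse. I'll report the difference in flux with its confidence interval.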